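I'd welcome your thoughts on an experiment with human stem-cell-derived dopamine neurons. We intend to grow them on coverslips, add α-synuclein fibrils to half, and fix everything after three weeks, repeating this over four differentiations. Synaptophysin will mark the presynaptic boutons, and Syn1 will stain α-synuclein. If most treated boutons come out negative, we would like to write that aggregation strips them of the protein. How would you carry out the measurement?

A quick count could lead you to call boutons stripped when they still contain α-synuclein. In mouse basolateral amygdala, a month after fibrils are injected into the striatum, Syn1 labels about a quarter of terminals bearing the excitatory marker vGluT1. Another antibody, Syn9027, labels about three quarters, and mean intensity falls by only about a third with each. It is uncertain whether human dopamine cultures show such a split, but if yours do, Syn1 alone would give you the wrong headline. Find out on a few treated and untreated cultures first.

1. Stain sister coverslips in the same session, each for synaptophysin and one antibody. Syn1 binds residues 91–99 and Syn9027 binds residues 130–140, so they sample well-separated sites. Include negative controls, preferably α-synuclein knockout neurons.
2. Choose boutons from the synaptophysin channel only, because choosing by α-synuclein would miss the dim ones. Count their density to see whether boutons themselves are disappearing.
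3. Outline 20 boutons per image and record their background-subtracted α-synuclein intensity.
4. Score the positive fraction, using one unchanging cutoff per antibody for treated and untreated cultures. Average within each differentiation, and calculate percent intensity loss as 100 × (1 − treated mean / untreated mean).
5. Divide every bouton's intensity by the untreated mean for its antibody. Overlay the scaled distributions and apply several identical cutoffs above background. This needs no further staining and shows how much your answer depends on where the line sits.

If the antibodies agree throughout, finish the project with one. If a gap vanishes at matched cutoffs, scoring caused it, and you should report intensity. If it remains, the first thing to try is antigen retrieval, a treatment that can uncover hidden binding sites. Syn1 signal recovering more in treated than in untreated cultures would point to masking, and otherwise the explanation stays open. For any persistent gap, publish intensity and positive fraction for both antibodies, and describe the result as reduced staining.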